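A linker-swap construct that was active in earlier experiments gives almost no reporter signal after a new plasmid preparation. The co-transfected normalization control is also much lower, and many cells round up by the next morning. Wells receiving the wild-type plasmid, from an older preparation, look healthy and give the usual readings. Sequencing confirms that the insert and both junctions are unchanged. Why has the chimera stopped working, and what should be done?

The new plasmid preparation is most likely toxic to the cells, probably through endotoxin carryover, and the chimera itself is probably fine. It worked before, its sequence is unchanged, and the rounded cells and low normalization signal show that the whole well is suffering. Prepare it again from a fresh colony with an endotoxin-free kit, using a 12 to 16 hour culture and staying within the column's capacity. Wash the pellet well with 70% ethanol and let the ethanol evaporate, which also deals with salt and solvent carryover.

The next possibility is a wrong concentration. If you are adding more DNA than you think, the chimera may reach toxic levels, while RNA or genomic DNA can distort the reading and upset the ratio of DNA to reagent. Measure it with a fluorescent dye assay and run about 200 ng, uncut and digested, beside the wild type. That gel will also expose the less likely problem of a rearranged backbone or mixed preparation, which insert sequencing misses. Good absorbance ratios do not exclude endotoxin.

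One transfection should settle it. Compare the suspect preparation, the fresh one and any remaining original chimera DNA, and include wells with wild-type plasmid mixed equally with either suspect DNA or clean empty vector, keeping total DNA constant. If the suspect DNA harms the wild-type wells while the fresh preparation behaves normally, discard the bad batch and carry on. Exclude the affected readings, because normalizing to a collapsed control gives unreliable ratios.

If a clean, accurately measured preparation still rounds up the cells, sequence the whole plasmid and titrate it down to a third and a tenth of the usual dose, reading at about 24 hours. Better DNA can express enough of a transcription factor to cause toxicity that earlier batches never showed. For the final comparison, prepare wild type and chimera side by side with the same kit, so that DNA quality cannot pass for a linker effect.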